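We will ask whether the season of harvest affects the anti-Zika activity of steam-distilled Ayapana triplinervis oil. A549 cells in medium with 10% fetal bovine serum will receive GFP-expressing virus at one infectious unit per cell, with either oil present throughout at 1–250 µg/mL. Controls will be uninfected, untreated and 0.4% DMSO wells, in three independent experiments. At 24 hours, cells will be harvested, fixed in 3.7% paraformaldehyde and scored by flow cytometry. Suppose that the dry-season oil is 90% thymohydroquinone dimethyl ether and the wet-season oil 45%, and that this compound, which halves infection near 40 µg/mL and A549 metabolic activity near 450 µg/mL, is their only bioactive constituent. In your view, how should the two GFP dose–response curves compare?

At equal oil concentrations, I am giving the cells half as much active compound with the wet-season oil. Half-inhibition should therefore need about 40/0.90, or 44 µg/mL, of dry-season oil and 40/0.45, or 89 µg/mL, of wet-season oil.

Could cell damage mimic that inhibition? It wouldn't cancel between the oils, since the dry-season sample delivers more compound. However, the top doses supply about 225 and 113 µg/mL, against 450 µg/mL for halving metabolic activity. Some stress is possible at the highest dry-season dose, but both midpoints lie about elevenfold below that toxicity value. I am also scoring the GFP-positive fraction of recovered cells, which cell loss alone need not lower. Toxicity is unlikely to set either midpoint.

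I also wonder whether both oils deliver the compound equally well. Serum binding and evaporation should remove similar fractions in the same medium, but the wet-season oil brings more inactive material, which could hold some compound in droplets. To change the comparison substantially, that would have to sequester a large share of the dose. With roughly 50 µg/mL of extra material at the midpoint, dispersed in 10% serum, I expect a minor effect.

So I expect two curves of similar shape, parallel on a logarithmic dose axis, with the wet-season curve shifted about twofold to the right: midpoints near 44 and 89 µg/mL. The wet-season oil may show less inhibition at 250 µg/mL simply because it is less far along its curve. Plotted against thymohydroquinone dimethyl ether concentration, the curves should overlap.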